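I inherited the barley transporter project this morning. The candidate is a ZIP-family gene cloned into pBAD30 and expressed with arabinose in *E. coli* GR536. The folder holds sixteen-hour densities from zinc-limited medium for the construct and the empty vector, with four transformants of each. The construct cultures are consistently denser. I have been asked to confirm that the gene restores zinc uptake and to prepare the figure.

A gap between two cultures can arise because one was helped or because the other was harmed. Here harm is plausible. GR536 contains a ϕ80 prophage, and intact pBAD30 promotes lysis that eases when the cloning site is disrupted. Our barley gene might help simply by occupying that site.

My priority is therefore a plate with the construct, empty vector, plasmid-free GR536, a cloning-site deletion and an inactive version of the transporter. If everything except empty vector grows alike, I probably have no rescue.

Sixteen-hour values cannot tell me whether a culture lysed and recovered. I will read every six minutes and look for a stall or dip below about OD600 0.25, using linear axes because a log plot can obscure it. I will duplicate the layout with ample metals, since lysis there would be hard to blame on zinc shortage.

Around the stall, I will spin down samples and spot tenfold supernatant dilutions on soft-agar lawns of a sensitive strain and a matched Δ*fhuA* mutant. PFU/mL is plaques × fold dilution / mL spotted. Empty vector may raise the titre a thousandfold or more, so I need a long dilution series. Plaques that require FhuA would fit ϕ80, and sequencing can confirm the prophage in our stock. I will also count viable cells, because apparently healthy cultures can contain plenty of phage.

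If the control fails, I will switch to the inactive insert and use FLP to remove the host's FRT-flanked resistance cassettes, which reduces lysis too. The mechanism is unknown and the prophage stays, so I must see the new control follow the plasmid-free curve without a crash.

The figure will claim complementation only if the active gene beats those controls specifically in low zinc. To say that it transports zinc, I will need an uptake assay.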